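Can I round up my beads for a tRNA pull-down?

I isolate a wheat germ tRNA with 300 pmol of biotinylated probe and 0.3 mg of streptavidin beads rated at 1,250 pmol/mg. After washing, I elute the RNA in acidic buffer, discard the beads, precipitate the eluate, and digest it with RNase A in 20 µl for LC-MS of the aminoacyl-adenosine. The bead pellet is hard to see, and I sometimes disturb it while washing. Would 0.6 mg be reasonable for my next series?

Yes, go ahead with 0.6 mg.

The time to worry about spare beads is when the nuclease is added straight to the pellet in a tiny volume. There, going well beyond the capacity needed for the probe can sacrifice most of the signal, perhaps because digestion suffers or product stays trapped. You elute the RNA and discard the beads first, so your enzyme and its product never encounter them.

For you, this is an ordinary choice between convenience and reagent cost. Your present amount is rated for 0.3 × 1,250 = 375 pmol, which already covers your probe. Expect easier handling from the larger pellet, with little extra yield apart from what you stop losing in the washes.

Use enough wash and elution buffer to resuspend the beads fully, and keep conditions acidic to protect the aminoacyl bond. Clear the eluate a second time so that no beads carry over, then precipitate and digest as usual. Use the same bead mass and RNA input throughout the new series so that its samples are comparable.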